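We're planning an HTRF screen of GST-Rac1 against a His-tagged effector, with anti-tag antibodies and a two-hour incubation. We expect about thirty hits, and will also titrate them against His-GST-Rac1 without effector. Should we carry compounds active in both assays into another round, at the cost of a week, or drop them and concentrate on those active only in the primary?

Consider what your two assays have in common. Both contain the target as well as the detection reagents, and a response in both could come from any shared ingredient.

A Rac1 ligand could therefore lower both signals, even with similar potency. One unproven explanation is that GST dimerisation lets signal pass between molecules whose association the ligand changes. Dropping the double actives could leave you with only the compounds that don't bind Rac1.

Spend the week, because activity without effector doesn't show that a hit is false. Match the His-GST-Rac1 signal to the primary, and run dose responses against His-GST at that same protein concentration, with identical antibodies and buffer. Discard compounds that inhibit this tag-only control near their primary potency. If it stays flat, test binding to GST-free Rac1 by thermophoresis or SPR, including the primary-only hits for comparison.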